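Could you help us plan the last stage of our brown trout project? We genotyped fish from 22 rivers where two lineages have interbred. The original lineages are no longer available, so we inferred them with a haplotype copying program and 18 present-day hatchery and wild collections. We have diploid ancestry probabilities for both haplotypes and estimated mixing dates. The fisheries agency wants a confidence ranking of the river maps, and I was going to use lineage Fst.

I would organise the ranking around Rst, a measure of whether your collections lean towards one lineage or the other. The program depends on that leaning to label tracts. Two deeply separated lineages can be poorly resolved when all the collections are equidistant from them, so lineage Fst may tell the agency next to nothing.

1. Recover the lineages in each river by allocating segments to their best-supported ancestry. Mark a river as unassessable if its rarer lineage receives almost nothing.

2. Build an Fst table covering lineage against lineage and each lineage against every collection. Choose Weir–Cockerham, with counts specific to each SNP, because the recovered genomes are patchy. Report the ratio of the genome-wide numerator and denominator sums.

3. Spend most of your care here. For collection p, let aₚ and bₚ be its Fst to the two lineages. Calculate Rst = (1/18) Σ (aₚ − bₚ)²/[0.5(aₚ + bₚ)]. Keep the same collections throughout, since changing them shifts the average. Report ranks, as nobody has established a safe value.

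4. Add expected accuracy. With haplotype probabilities X₁ and X₂, their sum X, and G positions, use [ΣX² − (ΣX)²/G]/[ΣX + 2ΣX₁X₂ − (ΣX)²/G].

5. Diagnose the inaccurate maps. Small Rst, especially alongside sizeable lineage Fst, argues for finding better reference fish. Large Rst directs attention to long-ago interbreeding or a very slight contribution from one lineage.

6. Audit the rivers with the smallest Rst. Ask whether the two lineages have the same closest collection, and estimate dates another way. A falsely recent date with narrow bootstrap limits could wrongly implicate modern stocking.

7. Make artificial hybrids computationally from two collections, then fit them without those collections. Comparing known and inferred tracts reveals how optimistic step 4 is.

Tell the agency that this is a screening tool. Rst may account for only around a tenth of the variation in expected accuracy, and its sparse support comes from human data, so step 7 is your check for trout.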